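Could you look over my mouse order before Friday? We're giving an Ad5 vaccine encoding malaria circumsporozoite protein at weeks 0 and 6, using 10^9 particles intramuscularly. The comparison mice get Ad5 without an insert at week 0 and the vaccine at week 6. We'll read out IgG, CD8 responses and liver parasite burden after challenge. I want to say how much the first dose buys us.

Order mice for a buffer-then-vaccine arm and make it your main comparator. Earlier Ad5 usually dampens antibody and CD8 responses to a later Ad5 vaccine, so your current control would probably flatter the first dose. Include buffer-only mice as the challenge baseline.

On a log scale, the twice-vaccinated mean minus the buffer-first mean answers your question. The empty-first mean minus the buffer-first mean gives the vector's own effect. Reports conflict, and antibodies sometimes increase, so check that difference yourself with two-sided confidence intervals, separately for IgG, CD8 cells and liver burden.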